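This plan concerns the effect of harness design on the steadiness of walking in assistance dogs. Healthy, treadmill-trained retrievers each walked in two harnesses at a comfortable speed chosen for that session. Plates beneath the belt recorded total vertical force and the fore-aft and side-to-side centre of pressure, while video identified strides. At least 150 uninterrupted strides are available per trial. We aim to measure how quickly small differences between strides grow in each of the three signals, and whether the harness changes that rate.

The main analytical decision is where to fit each divergence curve. In healthy humans, the fast initial growth occupies roughly 0.5–0.75 stride for vertical force and 1.5–2 strides for side-to-side centre of pressure. The fore-aft signal takes longest even though it repeats with every step. A window borrowed from step or stride duration can thus average in a plateau for one signal and truncate another's rise. These timings rest on limited visual observation and may not hold in dogs, so our own curves will set the limits.

1. We will take 150 unfiltered strides from every trial and spline-resample them to 200 points per stride.
2. Each signal will receive its own delay, at the first minimum of mutual information. False nearest neighbours will determine the embedding dimension, with five as the starting candidate.
3. Every embedded point will be matched to its closest neighbour from another cycle. The curve y(t) will be the mean natural logarithm of their distance t strides later.
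4. We will plot all curves until they level off, leaving particular room for the fore-aft signal. Stopping early would understate the height on which the fit depends.
5. With R = max(y) − y(0), the fit will start where y first reaches y(0) + 0.1R and end where it first reaches y(0) + 0.9R. Measuring from y(0) removes the offset caused by units. The least-squares slope will be the exponent per stride.
6. We will inspect every line on its curve. Where prolonged slow growth dominates the height, we will report the rule as unsuitable. We will also repeat the analysis with 15–85% limits and modestly different curve lengths, since fluctuations make slopes sensitive to endpoints.
7. Harnesses will be compared separately for each signal in a mixed model, with dog as a random effect and speed tested as a covariate.

Height-based limits provide a consistent definition, but their reliability is not known to exceed that of fixed windows. Conventional step and stride slopes will accompany any comparison with the literature.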